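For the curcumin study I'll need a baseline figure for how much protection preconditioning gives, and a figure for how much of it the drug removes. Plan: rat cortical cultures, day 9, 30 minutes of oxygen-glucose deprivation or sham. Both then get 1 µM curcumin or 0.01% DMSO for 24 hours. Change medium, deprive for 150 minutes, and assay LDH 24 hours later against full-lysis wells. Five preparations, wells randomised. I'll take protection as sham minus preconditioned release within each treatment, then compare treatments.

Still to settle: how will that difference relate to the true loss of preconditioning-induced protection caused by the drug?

LDH release is well established for exactly this material, cortical cultures injured by oxygen-glucose deprivation. It relies on comparable enzyme content across wells, release in proportion to death, and medium that does not disturb the assay. I need to ask whether curcumin or preconditioning breaks those assumptions.

Curcumin is coloured and redox-active, so could it alter the readout? At 1 µM, its absorbance would be only a few hundredths even at its peak, and the medium is replaced before the insult. What remains a day later should be far too little to matter, and any common offset cancels in my subtraction.

Is the enzyme pool comparable? Full lysis includes glial LDH, so my percentages will understate neuronal death, but by a common factor across the four groups. Distorting the comparison would require substantial cell loss or altered LDH content before the insult. Thirty minutes of deprivation is normally sublethal, 1 µM curcumin is below the usual toxic range, and 0.01% DMSO is negligible, so I expect this to be small.

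Could curcumin protect on its own and leave less injury for preconditioning to prevent? Suppose vehicle wells release 60% and 30%, and the drug reduces both by a tenth. Protection would fall from 30 to 27 points without any specific blockade. Mimicking a large loss would take strong independent protection, which is unlikely at this dose after washout and would be obvious in my curcumin-treated sham wells.

I therefore expect the difference to track the true loss of protection closely, in percentage points of total releasable LDH. Sham minus preconditioned release in DMSO is my baseline, and subtracting the corresponding curcumin figure gives the amount removed. Dividing that by the baseline gives the fraction removed, in which the common glial scaling cancels. The plan can stand as written.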